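When a signal needs both an activity and something else, its absence cannot tell you which was missing.

Young brain organoids contain an enzyme that converts one thyroid hormone into another, but the product may never appear in their medium. Possibly the cells trap it or break it down. Sampling the medium makes the enzyme seem absent.

Motor proteins on microtubules give a strong diffraction signal only when they are both bound and regularly positioned. A floppy mutant can coat the filament thoroughly and still appear, by that measure, to bind poorly.

**Exercise**

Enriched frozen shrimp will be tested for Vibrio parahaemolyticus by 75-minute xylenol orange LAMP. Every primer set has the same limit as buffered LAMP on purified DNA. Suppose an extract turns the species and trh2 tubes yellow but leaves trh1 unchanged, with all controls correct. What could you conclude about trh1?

**Solution**

Yellow has two requirements, so an unchanged tube has two explanations.

- The activity is amplification, like hormone conversion or motor binding.
- The addition is acidification below pH 6.7, like hormone release or regular positioning.

Calling trh1 absent could therefore erase a real virulence marker.

Conclude only "not detected by colour, unconfirmed". Shrimp extract can leave one primer set amplifying without yellowing, regardless of neighbouring tubes or purified-DNA limits. Retest by qPCR or buffered LAMP. A gel ladder would also expose hidden product, though a blank gel proves less. Before trusting future negatives, compare each target with qPCR in replicate shrimp portions spiked with 1 to 10,000 CFU and enriched.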